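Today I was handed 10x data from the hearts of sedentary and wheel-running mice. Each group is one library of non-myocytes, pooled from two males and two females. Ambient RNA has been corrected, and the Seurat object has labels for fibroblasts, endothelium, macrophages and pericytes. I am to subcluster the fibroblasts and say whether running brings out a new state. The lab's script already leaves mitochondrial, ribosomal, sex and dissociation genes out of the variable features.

With one library per group, anything peculiar to a library will look like an effect of running. The script's categories miss Cmss1 and Cdk8, which look like ordinary protein-coding genes but can rise throughout one mouse library, even after ambient correction. If they enter the PCA, I could end up naming a fibroblast state after a library artifact. So I should hold off on subsetting, because the other cell types are how I will recognize such genes.

First, I'll add Cmss1, Cdk8, Gm42418 and Malat1 to `exclude`, checking the symbols against our annotation. These mice have no transgene, or I would consider that gene and its pseudogenes too.

Second, I'll compare the libraries separately within all four cell types, flagging genes that move the same way in each, starting at an absolute log2 fold change above 1.

Third, I'll read that list. A few unrelated genes go into `flagged`. A coherent program, such as an interferon response, stays in the analysis, since exercise acts on the whole animal.

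Fourth, I'll subset the fibroblasts and run this before scaling and PCA, leaving the counts intact:

```r
fib <- FindVariableFeatures(fib, nfeatures = 3000)
VariableFeatures(fib) <- head(setdiff(VariableFeatures(fib), c(exclude, flagged)), 2000)
```

Fifth, I'll cluster with and without the exclusions and compare loadings, markers and library composition. The case against these genes is only observational, so this shows whether they matter here. A real state should survive with sensible markers. I'll distrust the same genes in differential expression.

Last, I'll assign sex from Xist and Y-linked counts. A cluster from one sex in one library, with Cdkn1a and Fkbp5 recurring in another cell type, could be one stressed mouse. If I remove it, I'll report that. My summary must also say that firmly separating running from batch requires replicate libraries.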